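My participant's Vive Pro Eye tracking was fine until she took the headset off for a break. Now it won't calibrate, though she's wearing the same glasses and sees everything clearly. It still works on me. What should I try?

Most likely her glasses folded the rubber light-blocking flaps at the bottom of the headset up against its lenses as it went back on. They can cover the tracker's infrared illuminators while she still sees clearly. The headset or glasses may also have shifted, so that a rim or reflection is hiding her pupils from the cameras. Since it works on you, the hardware and software are probably fine.

Take it off, look at the flaps and fold them down, away from the lenses. Check her glasses under a bright light for fingerprints picked up during the break. Clean them and the headset lenses with a microfibre cloth. Have her push the glasses up her nose, put the headset on from the front, and hold it centred while you lower the strap and tighten it, keeping hair out of the way. Check that her frames haven't pushed the flaps back up, now and after every break. Restore her lens spacing (IPD), especially if you changed it to test yourself, and check that the lens distance hasn't moved. The lenses should be close to her glasses without touching.

Then rerun calibration and watch where it fails. If it sticks at the positioning or IPD step, keep adjusting the fit. If it fails on the dots, check each eye's validity in your software, if available. One eye dropping out suggests a folded flap, tilt, smudge or reflection on that side, so recheck the flap, then move the headset a few millimetres at a time. If both drop out, check the flaps and height, then look for mist, particularly if she went outside, and allow a few minutes for it to clear. Ask too whether she touched up her eye makeup, since mascara can confuse pupil detection and may need removing.

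If two or three tries fail, restart SRanipal and SteamVR with the headset on her, saving your data first. She can use her own contact lenses, or go without glasses if she still sees the task clearly, but validate on a few known targets and note the change. Otherwise, rebook her. Don't continue on the stored calibration, because it is probably now yours.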